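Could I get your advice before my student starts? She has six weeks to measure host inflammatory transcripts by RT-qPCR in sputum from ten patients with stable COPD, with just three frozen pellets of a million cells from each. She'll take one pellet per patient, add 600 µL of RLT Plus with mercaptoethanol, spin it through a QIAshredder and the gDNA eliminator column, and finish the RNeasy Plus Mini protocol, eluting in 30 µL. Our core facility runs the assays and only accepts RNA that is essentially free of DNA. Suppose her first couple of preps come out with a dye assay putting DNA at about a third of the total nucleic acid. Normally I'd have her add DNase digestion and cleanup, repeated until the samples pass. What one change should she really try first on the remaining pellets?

The right change depends on why DNA would get past the eliminator column. Overloading is unlikely, since a million human cells hold only about 6 µg of DNA at a typical 6 pg each, well within capacity. Mucus and extracellular DNA could interfere, but 600 µL of buffer and a QIAshredder should cope with a pellet this small. Dye cross-reaction with RNA is also an unlikely explanation for a third of the total, assuming a selective double-stranded DNA dye.

What the protocol does not address is that sputum contains bacteria, often in abundance even in stable COPD. RLT Plus lyses human cells readily, but tough bacterial walls can survive it, and a QIAshredder shears viscous lysate without reliably breaking them. The eliminator can only bind DNA that has been released. DNA still inside bacteria could travel past it and leak out during later steps. Your host primers might never notice, but the core's dye would.

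That makes repeated DNase a poor first choice. It works on free DNA, but enclosed DNA would be protected, and every cleanup loses RNA from a sample that may be rich in neutrophils and therefore low in RNA to begin with. With three pellets per patient, she could pass the purity test and have too little left to assay. Mechanical disruption would instead release the DNA ahead of the column designed to remove it. It also releases bacterial RNA, which is tolerable with human-specific assays normalized to host reference genes.

I would have her replace the QIAshredder step with bead beating, using fine beads in the same RLT Plus with mercaptoethanol, then spin down and load the supernatant onto the eliminator. I am moderately confident, since the bacterial source is an inference. She should try it first on a second pellet from the patients whose preps failed, comparing DNA fraction, RNA yield and integrity before committing the rest.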